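A flask of bacteria can be deep brown with pyomelanin yet contain no detectable homogentisate, the pigment's precursor. The compound can be plentiful when colour first appears and then dwindle, probably because it oxidises quickly while its products go on polymerising. More generally, absence at the end of a process does not establish absence throughout it.

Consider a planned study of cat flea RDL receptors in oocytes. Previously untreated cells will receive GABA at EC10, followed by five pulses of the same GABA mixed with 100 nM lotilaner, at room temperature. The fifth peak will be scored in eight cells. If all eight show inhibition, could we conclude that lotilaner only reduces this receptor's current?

The word "only" covers the entire exposure, whereas the score covers its last moments. Any short-lived state will have passed by then. Like the brown flask, the fifth pulse could give an accurate reading and a false history, here by omitting an increase in current.

There is a specific reason for suspicion. On Drosophila RDL, lotilaner arriving with low GABA raises the first peak to about 130% of control before later peaks settle near 70%. The mechanism is unproven, and the flea receptor may behave differently.

To find out, give unexposed cells five 30-second control pulses, one per minute, and continue that schedule with drug. Compare each pulse's peak and final current with those of the last control. Run fipronil, which should inhibit without an overshoot, and the inactive enantiomer, which should change little. A first peak reproducibly raised by lotilaner alone would overturn the proposed conclusion.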